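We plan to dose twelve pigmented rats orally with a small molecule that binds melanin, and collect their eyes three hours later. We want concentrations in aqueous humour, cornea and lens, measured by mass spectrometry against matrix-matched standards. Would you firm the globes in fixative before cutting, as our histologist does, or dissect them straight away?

Whenever a treatment might be rejected for wiping out a signal, I ask whether it really would, because detectable material often persists. Vesicles treated with Tween-20 can even read higher in an immunoassay, probably because their fragments still get counted.

Overlooking that resilience matters when the treatment offers something you need. For retinal measurements it does: 90 minutes in formalin helps release the retina from drug-rich pigment, apparently with little drug loss in pigmented rats.

Your samples, however, all come from the front of the eye. Cornea and lens come away readily without firming, and fresh dissection is the recommended method for anterior tissues. Draw about 10 µL of aqueous with a 30G syringe, enucleate, dissect straight away, and weigh and freeze the tissues.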